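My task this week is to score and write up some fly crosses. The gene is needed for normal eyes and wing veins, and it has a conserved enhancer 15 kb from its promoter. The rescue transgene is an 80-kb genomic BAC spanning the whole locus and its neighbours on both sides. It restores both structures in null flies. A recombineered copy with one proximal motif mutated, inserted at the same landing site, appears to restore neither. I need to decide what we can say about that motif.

When one mutation removes two functions, I first ask whether the starting construct was only just adequate. That can happen when a distant enhancer is clipped to its conserved core and attached to a promoter. The motif may then appear necessary for something that a longer enhancer fragment would support without it.

Here the enhancer sits within 80 kb of continuous genomic DNA, with its own flanks and its normal distance from the promoter, and the intact BAC rescues both structures. Nothing around the enhancer was trimmed, so I have no reason to build a longer version.

I will do the ordinary comparison. After confirming the mutant BAC's sequence and integrity, I will raise both lines at the same temperature and transgene dose, alongside wild-type and null controls. I will score eyes and veins separately, blind to genotype, as the fraction of flies rescued. If the first impression holds, I will write that the motif is required for both functions of the genomic transgene. A statement about the endogenous site would need its own edit.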